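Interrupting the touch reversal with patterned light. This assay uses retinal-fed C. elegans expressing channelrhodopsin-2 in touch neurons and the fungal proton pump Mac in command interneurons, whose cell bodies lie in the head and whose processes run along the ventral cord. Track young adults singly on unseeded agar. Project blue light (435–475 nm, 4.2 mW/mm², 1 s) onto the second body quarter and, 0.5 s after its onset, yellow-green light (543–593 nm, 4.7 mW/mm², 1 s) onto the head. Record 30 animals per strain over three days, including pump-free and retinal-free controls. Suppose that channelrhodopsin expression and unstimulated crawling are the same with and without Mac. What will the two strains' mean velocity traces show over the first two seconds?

Let's draw the timeline: blue runs from 0 to 1 s, and yellow-green from 0.5 to 1.5 s. The second quarter contains the anterior touch cells ALM and AVM, which drive reversal through the command interneurons. Each beam delivers roughly 10¹⁸ photons per square centimetre per second, so a well-matched opsin absorbs roughly a hundred photons a second. Both proteins therefore act within tens of milliseconds, while the worm needs a few hundred to change direction. Channelrhodopsin partly desensitises, but a triggered reversal usually outlasts its stimulus.

We should ask whether blue also drives Mac in the ventral cord, since its absorption is broad. Some pumping is likely. Set side by side, blue excites Mac perhaps a third as well as yellow-green, although pump saturation could narrow that gap. Blue also covers only about 250 µm of thin process, whereas the head pulse covers the cell bodies and nerve ring, where much of the anterior touch input arrives. To erase our contrast, that weaker, remote current would have to nearly cancel a strong sensory volley. A slightly shallower reversal is much more plausible, and we can measure it by comparing the strains before 0.5 s.

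Could the head light itself alter movement? Worms avoid mainly ultraviolet and blue, and channelrhodopsin barely absorbs at 543–593 nm, so any effect should be small and shared by both strains.

We therefore expect both traces to fall from roughly +0.1 to +0.2 mm/s to negative values within the first half second. The pump-free strain should keep reversing, at roughly −0.2 to −0.3 mm/s, through most or all of the two seconds. The Mac trace should separate within a few tenths of a second of yellow-green onset, rising to around zero as the reversal is interrupted. After 1.5 s, some animals may briefly back up again while others move forward. Retinal-free animals should mostly continue forward.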